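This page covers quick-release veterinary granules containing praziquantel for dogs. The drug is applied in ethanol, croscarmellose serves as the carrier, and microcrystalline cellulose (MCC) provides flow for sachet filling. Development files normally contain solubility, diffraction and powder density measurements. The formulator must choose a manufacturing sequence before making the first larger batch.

High solubility and low crystallinity can accompany slow release, and drying with MCC can either help or hinder.

1. Load the solution onto croscarmellose alone and dry it, so that no drug deposits on MCC.
2. Mix in MCC afterward to provide flow.
3. Prepare a dry blend and a composition-matched batch dried with MCC, because this sequence is supported by one other drug and results vary across laboratories.
4. Match granule sizes and choose by early dissolution. Do this before increasing surfactant, which may not rescue a slow route.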